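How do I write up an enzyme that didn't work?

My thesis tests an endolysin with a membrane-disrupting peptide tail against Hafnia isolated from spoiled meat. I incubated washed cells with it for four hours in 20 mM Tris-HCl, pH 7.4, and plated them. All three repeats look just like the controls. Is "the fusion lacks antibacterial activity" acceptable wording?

First rerun the assay with buffer and pH varied together: Tris at 7.4, Tris at 8.0, HEPES at 7.4 and HEPES at 8.0, all 20 mM and checked at incubation temperature. Your repeats only establish failure in one liquid. Either change can expose substantial killing, although how often is unknown.

Plate neutralized samples at 0, 1, 3, 6 and 12 hours. Give every condition its own storage-buffer control, which must survive, and report time-matched log10(control CFU/treated CFU). Write "conditionally active" if killing appears reproducibly. Otherwise write "no detectable killing" and specify the conditions.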